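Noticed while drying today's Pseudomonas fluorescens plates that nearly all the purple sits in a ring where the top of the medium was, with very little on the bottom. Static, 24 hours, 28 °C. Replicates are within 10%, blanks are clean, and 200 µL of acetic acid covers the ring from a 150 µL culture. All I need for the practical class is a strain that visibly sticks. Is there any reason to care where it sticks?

No, not for your class. A ring is just what P. fluorescens normally makes in static culture, because the cells need oxygen and attach where the medium meets the air. With replicates within 10%, clean blanks and enough acetic acid to cover the ring, you have a working assay, so keep the strain and conditions as they are.

A few things will help it work as well in students' hands:

1. Have them use 200 µL of stain as well as acetic acid, and a little more for rinses, so that every step reaches above the ring.
2. Tell them to look at the wells from the side against white paper before dissolving the dye, since a good ring is easy to miss from above.
3. Ask them to keep pipette tips off the ring, which scrapes away easily.

Save one of today's dry, stained plates in the dark to show them what to look for.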